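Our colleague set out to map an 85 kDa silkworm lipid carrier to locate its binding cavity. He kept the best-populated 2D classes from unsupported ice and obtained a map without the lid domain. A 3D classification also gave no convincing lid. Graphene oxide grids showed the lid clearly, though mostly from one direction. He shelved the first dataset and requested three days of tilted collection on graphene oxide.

The request is premature. Choosing the largest classes selected the commonest species, and a minority with lids may have gone out with the rejects. His 3D result does not exclude this, because 3D classification can distinguish whole from partial molecules poorly.

He should reopen the entire unsupported stack and reverse his choice, setting aside the large lidless classes. He should then classify the remainder in 2D with more classes, adjusting and repeating until complete views stop appearing. With the graphene oxide averages as a guide, he should retain any class with a lid and secondary structure, however small.

If those particles cover the missing directions, he can pool them with the intact graphene oxide particles, remove duplicates and refine, confirming that the lid stays clear and directional resolution improves. This approach has little precedent, so his own intact fraction must guide him.

If lidded classes are absent or repeat the known view, tilting becomes reasonable. It loses signal and helps inconsistently, so a short 30–35° test should improve the map before he commits three days.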